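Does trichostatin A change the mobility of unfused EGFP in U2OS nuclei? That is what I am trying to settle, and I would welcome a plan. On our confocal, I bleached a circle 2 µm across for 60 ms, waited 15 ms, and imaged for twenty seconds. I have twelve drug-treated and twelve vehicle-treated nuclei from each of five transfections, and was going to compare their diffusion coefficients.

Build your 60 ms bleach and 15 ms wait into the fit, since EGFP travels farther than your spot's width in that time. Solve ∂c/∂t = D∇²c − k(x,t)c inside each nucleus with reflecting edges, choosing the bleach rate k to reproduce your first image.

Fit this single component to the full twenty seconds for drug and vehicle separately, and plot the mean residuals. Even a slight early deviation matters if it repeats across transfections. A slow pool of a few percent bleaches disproportionately because it stays in the spot, and it can shift the fitted D substantially with no change in the fast molecules.

Evidence for that pool in unfused EGFP is mixed, so test it in your cells. Refit with two components, initially 95% at 50 µm²/s and 5% at 1 µm²/s, and vary those guesses. Accept the extra component only where the repeated deviation disappears.

Finally, report the drug's effects on fast D and on the pre-bleach slow fraction as separate results, with intervals from resampling your five transfections.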